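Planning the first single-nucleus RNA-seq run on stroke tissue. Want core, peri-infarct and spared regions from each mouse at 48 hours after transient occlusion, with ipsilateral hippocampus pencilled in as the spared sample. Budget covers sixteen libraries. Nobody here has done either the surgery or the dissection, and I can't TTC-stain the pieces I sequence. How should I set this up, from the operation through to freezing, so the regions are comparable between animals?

Drop the hippocampus as your spared sample: filament occlusion often injures it, and its cell types differ from cortex. I'd take core, peri-infarct and distant ipsilateral cortex from four stroke mice, plus matched cortex from four shams. Contralateral cortex is the fallback if nothing ipsilateral is spared, though it also responds to stroke.

Learn the surgery from an experienced lab, and allow a couple of months to get reproducible cortical infarcts. Start with 45 to 60 minutes at 37°C in one sex and a narrow weight range, requiring a Doppler drop of at least 70 to 80% and reperfusion. In C57BL/6 mice, keep the common carotid open and use a short filament coating (about 1.5 mm), since many need carotid flow to supply the hippocampus and thalamus. Temporarily tie the pterygopalatine artery to limit collateral flow. This doesn't prevent posterior infarcts in every lab, so check posterior slices in your practice mice. Operate on spares. Transient distal occlusion gives more consistent cortical borders if someone can teach it.

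At 48 hours, perfuse with cold PBS and slice in a chilled matrix. Keep a 2 mm slab at a fixed bregma level and TTC-stain the neighbouring slices, using their facing surfaces as your map. Take core from well inside the lesion, peri-infarct as a 1 mm strip outside its edge, and spared cortex near the midline with a gap between. Photograph the cuts, snap-freeze within ten minutes and store at minus 80°C.

Rehearse through to nuclei isolation first, because core gives few nuclei and much debris. Balance regions across batches and analyse with the mouse as the replicate.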